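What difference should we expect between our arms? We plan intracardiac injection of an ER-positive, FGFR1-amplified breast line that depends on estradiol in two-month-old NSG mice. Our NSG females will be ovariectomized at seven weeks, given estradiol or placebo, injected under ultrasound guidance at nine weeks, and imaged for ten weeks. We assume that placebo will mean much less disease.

Best answer: Missed injections are the common worry, but ultrasound guidance lets you see that the needle is in the ventricle.

You are predicting from a dependence established in other animals, which is risky when the new hosts differ in a way that changes it. Age is such a difference. For unknown reasons, mice over a year old can support similar cells in brain and body without estradiol, even after ovariectomy.

That requires an aged host, however. Yours will be nine weeks old at injection and nineteen at the end, and match the strain and starting age in which the dependence is established.

Expect much heavier disease with estradiol and little extracranial growth with placebo, although some placebo mice may still develop brain lesions. Take your planning rates from young mice and run the two arms as designed.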